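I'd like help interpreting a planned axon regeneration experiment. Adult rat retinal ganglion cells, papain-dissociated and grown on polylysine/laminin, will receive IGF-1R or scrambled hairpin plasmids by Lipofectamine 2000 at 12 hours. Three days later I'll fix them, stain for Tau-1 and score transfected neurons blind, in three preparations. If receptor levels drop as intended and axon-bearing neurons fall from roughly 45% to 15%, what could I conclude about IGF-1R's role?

Let's follow one neuron. It loses its axon during dissociation, settles on laminin, and meets Lipofectamine at 12 hours. That is stressful, but the scrambled cells go through the same handling and 45% still grow axons, so shared toxicity doesn't explain the gap.

Over roughly the next one to two days, the hairpin is expressed and existing receptor turns over. Could our neuron grow an axon before knockdown takes hold? Some might, but adult neurons restart slowly, and early escape would shrink the difference we see.

Now our neuron is short of IGF-1R, which also supports survival, and the scrambled hairpin doesn't control for that or for sequence-specific toxicity. Could it simply be dying? To take us from 45% to 15%, about two-thirds of the would-be axon growers would have to be moribund yet still attached and scorable, or axon-bearing cells would have to vanish preferentially on a large scale. Dying neurons tend to shrink, lose their marker and detach, largely leaving our denominator. Some contribution is plausible, but hidden death on that scale is the less likely explanation. We can check it in the same coverslips by comparing transfected cell numbers and nuclear morphology.

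We can therefore conclude that IGF-1R is needed for efficient axon regrowth by adult retinal ganglion cells in this culture, with knockdown cutting the axon-bearing fraction by about two-thirds. A second hairpin or rescue would secure target specificity. We wouldn't yet have separated axon initiation from elongation, or shown that activating the receptor promotes regeneration in vivo.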